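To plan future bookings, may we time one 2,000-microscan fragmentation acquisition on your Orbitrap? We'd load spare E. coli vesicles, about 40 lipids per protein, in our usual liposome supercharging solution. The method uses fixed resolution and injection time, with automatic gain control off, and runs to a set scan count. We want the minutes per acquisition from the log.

You're applying a recipe to material unlike that for which it was devised, which matters whenever the answer relies on sample performance. Native vesicles aggregate and probably need less supercharging than lipid-rich liposomes. For identifying their complexes, we'd use 5% plain glycerol to obtain release and lasting spray.

Your spray may indeed fade, but it cannot affect the number you want. With injection time, resolution and scan count fixed, an empty scan takes as long as a full one.

Go ahead with your usual solution. Run the method once, read the elapsed time from the log, and multiply by the number of spectra planned to get your total acquisition time.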